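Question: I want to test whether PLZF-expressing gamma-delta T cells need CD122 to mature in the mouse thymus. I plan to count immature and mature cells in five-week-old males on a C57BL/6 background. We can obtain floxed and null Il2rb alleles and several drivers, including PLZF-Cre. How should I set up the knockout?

Best answer: You need a removal that reaches nearly every cell before a deadline. Any cell left functional can mature and mask the requirement, and carrying a tool doesn't prove it has acted. Cultured cells given several plasmids, for example, often express only some, for unknown reasons, despite abundant uptake. Choosing PLZF-Cre just because your cells express PLZF could similarly overstate coverage and make CD122 look dispensable.

In iNKT cells, that driver deletes late and incompletely and leaves residual CD122, probably explaining why it misses the germline defect. Your lineage may differ, so pilot it. Genotype sorted cells and stain CD122 at each stage, and accept a driver only if most cells lose the protein before maturation. Run germline nulls alongside at four to six weeks.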